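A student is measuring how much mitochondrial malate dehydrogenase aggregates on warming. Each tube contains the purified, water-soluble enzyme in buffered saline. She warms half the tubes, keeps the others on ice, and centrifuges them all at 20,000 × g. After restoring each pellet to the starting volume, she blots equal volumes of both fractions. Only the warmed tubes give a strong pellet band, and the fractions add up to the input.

In general, pellet signal is P = A + M, where A is sedimentable aggregate, loose or resistant, and M is protein in incompletely extracted membranes. For membrane proteins in mild detergent lysates, M may be large, so interpreting P requires comparing extracts with and without sonication before the spin.

These tubes contain purified soluble enzyme and no membranes. Thus M = 0 and P = A. With supernatant signal S, the share in sedimentable aggregates is P/(P + S). She can calculate this directly from her existing blot and compare warmed with chilled tubes.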